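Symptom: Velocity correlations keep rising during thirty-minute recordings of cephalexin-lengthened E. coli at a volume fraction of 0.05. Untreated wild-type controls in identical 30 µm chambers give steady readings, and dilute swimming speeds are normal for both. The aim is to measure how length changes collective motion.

Likely cause: Cephalexin can intensify Antigen 43 aggregation, which dilute speed checks miss. Growing clumps could inflate correlations.

Check: Compare settling or microscopic clumping in both cultures after thirty minutes at full density.

Remedy: If this adhesin is responsible, switch both groups to Δflu. Require parental collective motion and chemotaxis without drug, plus normal swimming and no clumps with it. Until then, attribute nothing to length. Afterward, equal or weaker collective motion in long cells at matched volume fraction is plausible, although evidence is sparse.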